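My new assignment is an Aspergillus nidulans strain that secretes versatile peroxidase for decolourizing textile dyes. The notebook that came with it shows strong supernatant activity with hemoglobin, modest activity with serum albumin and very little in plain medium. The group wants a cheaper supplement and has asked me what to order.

Hemoglobin delivers protein along with heme, and proteins differ greatly in how much they help. For manganese peroxidase in Aspergillus niger, even ΔprtT strains, soy or milk can equal hemoglobin, although albumin falls far short and hemin may fail entirely. Our albumin flasks therefore cannot establish heme limitation.

I'll try soy protein at 5 g/L and skim milk at 7.5 g/L against matched hemoglobin, fresh hemin and plain medium. If either matches hemoglobin's gain, I'll order it. Published experience is mixed, so I need that check in this fungus.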